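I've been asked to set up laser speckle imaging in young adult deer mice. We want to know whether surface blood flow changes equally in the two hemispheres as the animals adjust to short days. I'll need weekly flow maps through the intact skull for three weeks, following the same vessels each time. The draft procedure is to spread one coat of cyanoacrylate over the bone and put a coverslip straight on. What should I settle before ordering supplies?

The adhesive comes first. In laboratory mice, a single wet coat of cyanoacrylate under a coverslip this wide leaves permanent blind patches. I should expect them in deer mice too, and a vessel hidden on one side would cost me its left-right comparison. Norland Optical Adhesive 61 (NOA61) leaves fewer patches in mice and reveals more surface vessels, so I'll draft the procedure around it.

I'll start with clean, dry bone and no chemical pretreatment. I'll put a little NOA61 in the center, clear the bubbles, and lower a 10 mm coverslip, 0.13–0.16 mm thick, after confirming that it fits this skull. Then I'll fill from the edges. The next step deserves the most time: inspecting under magnification and removing every remaining bubble. This adhesive bubbles readily, and whatever I cure in will stay. With the eyes shielded, I'll apply 310–330 nm light for two to five minutes, stopping once it is solid to limit heating.

Is it sure to work? No. Results differ between labs even in ordinary mice. The four-week working life, sometimes with mild clouding after week two, applies to mice aged 8–16 weeks, and I can't assume it transfers to another species.

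To check, I'll build about three full-size windows with each adhesive on fresh surplus deer mouse cadavers. An hour later, a colleague blind to method will score the obscured fraction under magnification. I'll believe a difference only if it exceeds the spread within each method, and it will tell me which leaves fewer patches without telling me why. If both are badly patchy, I'll work on bone preparation and bubble removal. Dead bone may behave differently, so the first live animals will get weekly clarity checks.

I'm ordering NOA61 and will build with it unless that comparison clearly favors cyanoacrylate.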